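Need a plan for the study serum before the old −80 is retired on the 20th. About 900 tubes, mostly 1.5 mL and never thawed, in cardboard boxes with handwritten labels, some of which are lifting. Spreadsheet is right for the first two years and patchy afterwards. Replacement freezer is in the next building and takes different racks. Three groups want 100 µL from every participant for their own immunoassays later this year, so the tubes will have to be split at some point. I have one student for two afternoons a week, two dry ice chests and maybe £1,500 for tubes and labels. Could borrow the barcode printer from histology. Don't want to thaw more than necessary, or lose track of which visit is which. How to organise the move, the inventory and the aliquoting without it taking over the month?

Move everything frozen now, inventory it afterwards, and thaw just once to aliquot for all three groups. Only the move has to happen by the 20th.

1. This week, check that the new freezer is cold and alarmed, and try a box in its racks. Order racks or boxes immediately if needed. Number every box on its lid and base, and photograph the contents on dry ice.

2. Move about a week early, allowing two afternoons and roughly 10 kg of dry ice per chest each day. Band the boxes shut and log their new locations. If you must rebox, preserve tube positions, since they may be your only clue when a label falls off.

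3. Inventory on dry ice, worst labels first. At around 150 tubes an afternoon, that's three student weeks. Record a unique tube ID, participant, visit, date, box, position and approximate volume. Check doubtful tubes against visit logs, and quarantine any you can't resolve.

4. Barcode during that same pass, leaving the handwriting visible. Buy cryogenic labels made for already frozen surfaces, and test them overnight using histology's printer. If they fail, put each tube inside a larger labelled one.

5. Before thawing, get each group to confirm which visits they need and whether 100 µL covers duplicates and dead volume. One visit per participant could save most of the work.

6. Aliquot later in batches of 24 to 48. Thaw at 4 °C, mix gently, spin briefly and dispense three aliquots into prelabelled 0.5 mL screw-cap tubes, scanning parent and aliquots together. Make a spare if affordable, refreeze promptly and log the thaw. Keep each participant's visits in one batch.

Reserve about £400 for dry ice, boxes and labels, and hold off buying tubes. Splitting everything takes 2,700, which could exceed what's left, so ask the groups to contribute tubes and hands. Sealed polypropylene plates are cheaper if they'll assay whole plates at once.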